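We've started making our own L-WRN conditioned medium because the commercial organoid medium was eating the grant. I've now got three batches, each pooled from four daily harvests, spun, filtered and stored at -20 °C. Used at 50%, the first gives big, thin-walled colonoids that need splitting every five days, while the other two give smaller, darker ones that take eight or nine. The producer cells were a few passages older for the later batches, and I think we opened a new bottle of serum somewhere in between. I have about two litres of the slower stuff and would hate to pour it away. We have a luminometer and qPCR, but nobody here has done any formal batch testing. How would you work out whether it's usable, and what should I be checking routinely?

Keep it for now. Small, dark, slow colonoids most likely mean low Wnt activity, which you can often compensate for. The serum is the next suspect if the lot changed, since it both stabilises Wnt and affects growth directly.

1. Test all three batches at 6, 12.5, 25 and 50% on a TCF luciferase reporter line, such as HEK293 STF, overnight. Keep serum constant and include unconditioned medium as the blank.
2. Split one colonoid line into the good batch at 50% and each slow batch at 50%, 65%, and 50% plus 3 µM CHIR99021 or about 0.5 nM Wnt surrogate. Keep other supplements constant.
3. Measure AXIN2, LGR5 and KRT20 by qPCR after three days, and follow growth for three passages.

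Low reporter activity with rescue confirms weak Wnt signalling, so use whichever condition restores five-day splitting. Normal activity with poor growth points to serum or spent medium, so compare serum lots. Anything you can't rescue may still suit differentiation steps, but avoid switching batches within an experiment.

Routinely, check reporter activity, colonoid growth and mycoplasma, and record producer passage and serum lot. Start each run from an early vial, select with G418 and hygromycin, and remove both before conditioning. Freeze aliquots of your good batch at -80 °C now, as your reference.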